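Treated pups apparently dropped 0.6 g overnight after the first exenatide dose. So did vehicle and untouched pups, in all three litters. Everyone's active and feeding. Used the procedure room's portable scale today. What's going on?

It's almost certainly the scale. The same drop in three litters, including untouched pups that are active and feeding, points to a difference between balances.

Put a 5 or 10 g check weight on both, or use any object of about that mass. If the portable reads low, reweigh the pups on the original. The gap may exceed 0.6 g, since they should have grown overnight. Keep today's readings with a note, recheck any doses calculated from them, and use one balance from here on.

If the scales agree, check the tare and yesterday's entries, then reweigh. Should the loss hold up, check the dams' food and water and the room temperature, and tell the animal care staff today.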